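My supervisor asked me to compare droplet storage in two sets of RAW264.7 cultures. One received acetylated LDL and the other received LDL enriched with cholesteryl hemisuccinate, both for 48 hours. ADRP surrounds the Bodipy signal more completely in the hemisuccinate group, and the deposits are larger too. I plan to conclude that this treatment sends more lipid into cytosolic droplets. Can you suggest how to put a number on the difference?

First establish what those deposits are. Hemisuccinate loading can produce fuller ADRP rings than true droplets show, even when storage appears mainly endolysosomal. This has not held consistently across labs, so test your own cultures.

Image LAMP-2, ADRP and Bodipy together. In individual confocal planes, score lipid bracketed by LAMP-2 peaks as endolysosomal, regardless of ADRP, with the cutoff set to spare your acetylated LDL droplets. Then compare the fraction of Bodipy volume per cell that has ADRP but lacks a LAMP-2 ring. Report double-positive deposits separately.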